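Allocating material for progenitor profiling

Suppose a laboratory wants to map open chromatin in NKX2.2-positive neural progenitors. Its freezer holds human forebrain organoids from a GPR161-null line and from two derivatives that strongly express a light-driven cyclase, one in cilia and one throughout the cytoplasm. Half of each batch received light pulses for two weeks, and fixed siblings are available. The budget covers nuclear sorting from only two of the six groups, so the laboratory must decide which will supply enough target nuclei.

Choose the parental mutant, lit and dark, and pass over both illuminated cyclase lines. The lit cytoplasmic group looks like a safe source because its enzyme is not targeted to cilia. Yet sustained cAMP production from either location, like continuous forskolin, counteracts the ventralisation that follows GPR161 loss. Sorting that group therefore risks too few nuclei for a library. Regard it as dorsalised until shown otherwise under the same expression and lighting. Because support for this rule is still narrow, stain the fixed siblings for NKX2.2 and estimate yields before thawing anything.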